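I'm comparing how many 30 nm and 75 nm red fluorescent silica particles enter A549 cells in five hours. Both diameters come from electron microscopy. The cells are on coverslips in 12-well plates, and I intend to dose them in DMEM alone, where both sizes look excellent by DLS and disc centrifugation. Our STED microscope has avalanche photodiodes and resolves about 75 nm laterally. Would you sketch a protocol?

Add 10% fetal bovine serum to that DMEM before adding particles. Your sizing results cannot show what happens on a membrane, where silica without serum can pile into agglomerates micrometres across. Those would saturate your photodiodes and leave watershed nothing to separate. Lower laser power would just hide the isolated particles.

Match the sizes by number, using N = C/(ρπd³/6), with mass concentration C, diameter d and density ρ near 1.8 g/cm³. For 9 × 10¹⁰ particles/mL, you need about 2.3 µg/mL at 30 nm and 36 µg/mL at 75 nm. Apply 1 mL of fresh suspension per well for five hours at 37 °C, wash twice, and fix.

These doses are starting points, so image one coverslip per size and reduce them if you see large clumps. Check lactate dehydrogenase release too.

Collect stacks with 30 nm pixels and 130 nm steps, then deconvolve, apply Otsu thresholds and run watershed. Report fully internal objects per cell under serum-containing conditions, noting that one spot can hold several 30 nm particles.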